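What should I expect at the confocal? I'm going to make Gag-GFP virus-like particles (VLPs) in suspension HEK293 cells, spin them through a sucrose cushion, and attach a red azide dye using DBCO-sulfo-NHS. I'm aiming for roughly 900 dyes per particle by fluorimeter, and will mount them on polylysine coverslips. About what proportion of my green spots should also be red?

You're predicting one population's behaviour from a figure for everything in the sample. Such a figure can be dominated by a member nobody was thinking about. Soil ecologists meet this when a change in total "plant pathogens" under grass comes down to a single fungus, which probably infects the moss in the pots.

Your overlooked member is extracellular vesicles, which pass through the cushion and offer amines of their own. The average invites you to expect nearly every green spot to be red. In this system, though, expect something nearer 5%, plus many bright red-only spots. Treat that number as rough, since the evidence is narrow and dim VLPs could still carry tens of dyes.

Coming from the same cells doesn't make the two equally reactive, and the vesicle minority can take almost everything. Find its fraction, f, as one minus the ratio of fluorescent to scattering particle counts. Label matched vesicles from a mock transfection to get their dyes per particle, E. If f × E comes close to your average, vesicles alone explain it. Then count green-only, red-only and double-positive spots separately.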